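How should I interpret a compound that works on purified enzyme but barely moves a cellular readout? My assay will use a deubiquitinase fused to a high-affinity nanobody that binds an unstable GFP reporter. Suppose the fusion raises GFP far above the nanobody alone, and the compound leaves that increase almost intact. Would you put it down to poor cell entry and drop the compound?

That result would not establish poor entry. With tightly tethered USP7 in 293T cells, potent inhibitors can appear ineffective, and dead enzyme stabilizes the reporter beyond the nanobody control. Your system may share this problem.

Test a catalytically dead fusion at matched expression. If it approaches the active fusion, weaken the binder, using R35Q for vhhGFP4 or trying several single interface mutations for another nanobody. Confirm that active and dead now separate, then retest the compound. If the dead fusion is dark, check compound exposure and try lower expression before dropping anything.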